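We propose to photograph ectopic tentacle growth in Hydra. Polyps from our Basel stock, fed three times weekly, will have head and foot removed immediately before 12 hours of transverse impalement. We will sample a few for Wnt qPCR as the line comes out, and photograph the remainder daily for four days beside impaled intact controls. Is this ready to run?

Review. I paused at the early molecular check, since an opening signal can promise an outcome that later steps fail to deliver. For that to spoil a project, something must block those steps. In Hydra, the AEP background does so, giving Wnt induction without the ectopic heads seen in Basel and 105. Retained organizers also block them, and a regenerating oral end suppresses aboral heads unless it is removed again.

Your animals, however, are Basel, lack both ends, and receive a prolonged lateral wound. These are the established conditions for ectopic oral structures, and they require no second amputation. Proceed as written, expecting outgrowths ranging from single tentacles to complete heads.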